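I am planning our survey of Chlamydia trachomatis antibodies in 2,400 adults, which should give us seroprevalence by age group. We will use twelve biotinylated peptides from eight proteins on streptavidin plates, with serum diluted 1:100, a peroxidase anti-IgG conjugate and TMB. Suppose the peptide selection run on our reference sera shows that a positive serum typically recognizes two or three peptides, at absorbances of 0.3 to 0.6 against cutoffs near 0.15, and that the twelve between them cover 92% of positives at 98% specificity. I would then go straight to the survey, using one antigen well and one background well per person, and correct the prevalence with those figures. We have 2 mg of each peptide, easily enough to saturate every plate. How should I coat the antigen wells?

With one antigen well per person, the natural approach is to saturate it with an equimolar mixture of all twelve peptides. The selection figures, however, appear to describe peptides tested individually, each with a whole well's streptavidin to itself. In a mixture, each gets about a twelfth of the sites, and a typical positive serum recognizes only two or three.

If signal scales with peptide density, the pooled absorbance would run from 2 × 0.3 / 12 = 0.05 to 3 × 0.6 / 12 = 0.15, ignoring background. Typical positives could then sit at or below the present cutoff.

Ample peptide cannot fix this, because binding sites are the limit. The loss could be smaller if antibody rather than antigen limits the signal, or larger if wider spacing prevents bivalent IgG binding. Longer development or more concentrated serum would also tend to raise background. Neither a clean background well nor a strong positive control would reveal the problem, since both could pass while ordinary positives were missed.

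The 92% sensitivity and 98% specificity therefore cannot be assumed for the pool. Overstated sensitivity would understate prevalence, and if antibodies wane after infection, the error could also distort the age pattern.

The best plan is to coat high-capacity streptavidin plates with a premixed equimolar pool, at a total modestly above their biotin capacity, and treat it as a new assay. Before starting the survey, run individual reference sera, including weak positives and negatives, in that exact two-well format to establish its own cutoff, sensitivity and specificity. If weak positives disappear, divide the peptides among smaller pools, validated likewise, and accept more wells per person. Sensitivity below 92% is likely with a twelve-peptide pool on ordinary plates, while how much the higher capacity will recover remains uncertain. Labs have had mixed results on whether small pools lose signal.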